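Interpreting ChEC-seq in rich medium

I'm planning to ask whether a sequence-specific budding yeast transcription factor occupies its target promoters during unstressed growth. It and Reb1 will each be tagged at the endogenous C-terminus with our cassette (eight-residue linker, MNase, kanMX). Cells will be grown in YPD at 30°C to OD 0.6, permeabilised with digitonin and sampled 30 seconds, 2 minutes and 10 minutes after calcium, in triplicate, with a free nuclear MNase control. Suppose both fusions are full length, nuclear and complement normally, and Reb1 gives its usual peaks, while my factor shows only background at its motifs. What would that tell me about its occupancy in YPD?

It depends on whether a bound molecule of your factor would necessarily have produced a cut. Reb1 shows that digitonin, calcium and library preparation worked, while a full-length, nuclear, complementing fusion makes a broken protein unlikely. Timing doesn't worry me much either. Sampling from 30 seconds to 10 minutes covers fast and slow cutters, and free MNase accounts for the general accessibility of promoters.

Harvesting deserves more thought, because washing and permeabilising take unfixed cells out of glucose and let small molecules escape. A factor controlled by nutrients or a metabolite could leave DNA before calcium arrives. Nothing you describe points to that kind of regulation, so I would rank it second, although stable binding by Reb1 doesn't exclude it.

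My main concern is the linker. Besides attaching MNase, it limits where the enzyme can go, and eight residues span only about three nanometres fully stretched. If your factor's C-terminus sits far from the DNA, faces away from it or is hemmed in by partners, the protein could bind and regulate normally while holding the nuclease out of reach. Complementation tests the factor's function and says nothing about that geometry. Reb1 can't settle it either, since its DNA-binding region lies towards its C-terminus and it presents the enzyme in its own way. A long disordered tail on your protein might supply the missing slack, but you haven't said it has one. Longer digestion won't reliably compensate, because background rises too.

So I would read that result as no detectable cleavage by this fusion, with occupancy in YPD still unresolved. I'm confident of that limit, though poor reach is only a risk and the factor may really be unbound. Since you haven't made the strains yet, build yours with a flexible linker of roughly 30 to 40 residues. If that also gives background, do ChIP-qPCR at a few target promoters, crosslinking directly in the growing YPD culture, before describing those sites as unoccupied.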